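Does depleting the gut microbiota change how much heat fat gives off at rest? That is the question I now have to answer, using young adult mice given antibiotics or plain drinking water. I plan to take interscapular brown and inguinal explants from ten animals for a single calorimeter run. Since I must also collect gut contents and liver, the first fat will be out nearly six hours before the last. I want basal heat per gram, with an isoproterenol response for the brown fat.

The choice that matters most is where those early pieces wait. My reflex is the ice bucket, but both depots put out less basal heat after six hours in iced DMEM. Switching to BIOPS to protect the mitochondria won't save me, since I should still expect brown fat to lose around half, even after equilibration. If I dissected the antibiotic group first, I could mistake that loss for a microbiota effect.

Nor can I lean on isoproterenol for reassurance. Brown fat responds strongly even with its baseline down, and the fold change just looks better.

Warm DMEM largely keeps the baseline, so I need high-glucose DMEM with GlutaMAX, HEPES and 1% BSA at 37 °C before I touch the first mouse. I'll weigh out 4–22 mg of brown fat and 40–175 mg of inguinal fat per piece and immerse them right away. After loading come 30 minutes of equilibration and 15 of stabilization, and then I compare blank-subtracted heat per gram within each depot.

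I'll start at 08:30, alternate the groups, keep everything warm and load it all with medium-only blanks by 14:30.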